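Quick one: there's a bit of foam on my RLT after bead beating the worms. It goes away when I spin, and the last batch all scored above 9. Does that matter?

No, a bit of foam is normal after bead beating in RLT. It clears when you spin, and integrity scores above 9 show that your RNA is doing fine.

Keep spinning briefly before opening the tubes, then carry on as usual. If it ever gets thick enough to hinder bead movement or pipetting, Qiagen's Reagent DX antifoam at 0.5% will control it.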